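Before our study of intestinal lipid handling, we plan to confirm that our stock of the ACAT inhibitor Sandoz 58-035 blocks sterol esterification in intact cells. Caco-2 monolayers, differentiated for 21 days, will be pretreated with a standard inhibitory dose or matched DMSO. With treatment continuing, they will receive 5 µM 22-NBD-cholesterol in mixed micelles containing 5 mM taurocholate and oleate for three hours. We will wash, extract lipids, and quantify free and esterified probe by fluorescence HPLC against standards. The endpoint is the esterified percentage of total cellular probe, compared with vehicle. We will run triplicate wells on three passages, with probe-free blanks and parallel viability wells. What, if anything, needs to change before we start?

The probe begins in taurocholate micelles and must first enter the cells. NBD-cholesterol is more polar than cholesterol and need not use the same uptake route. That would matter if you were validating an absorption inhibitor, but here it only has to reach ACAT. Expressing ester as a percentage of cellular probe also largely corrects for modest differences in uptake.

Could the micelles damage the monolayer on the way? Differentiated Caco-2 cells generally tolerate this much taurocholate for a few hours. Both groups receive it, and your viability wells should reveal any added harm from the drug.

Once inside, the probe can remain in membranes, enter lipid droplets or reach the endoplasmic reticulum. Free probe in droplets could pass for ester under a microscope, but your HPLC separates the two. The bulky label might also make us doubt that the enzyme accepts it. However, the label sits on the side chain, leaving the hydroxyl free, and this analogue is an ACAT substrate. Oleate supplies the fatty acid.

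Next, consider whether another enzyme could make the same ester and disguise a good inhibitor. LCAT works mainly on extracellular lipoproteins, and you are adding no pancreatic cholesterol esterase, so neither is a likely major source in washed cells. Caco-2 cells can contain both ACAT forms, but a standard dose of 58-035 should substantially suppress their combined activity, especially with treatment continuing throughout.

The ester can then be stored, hydrolysed or secreted in lipoproteins. Secretion would remove some signal from the vehicle wells, but these cells export lipid inefficiently, and three hours is unlikely to erase the difference. After extraction, standards identify the peaks and account for their fluorescence response, while probe-free blanks expose cellular background.

I would run the experiment unchanged, treating the three passages as your independent replicates. As you read the first run, confirm that the vehicle ester peak is comfortably above the quantification limit, so that a large fall can be measured. I am quite confident that an active stock will markedly lower the esterified percentage, though not necessarily to zero.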